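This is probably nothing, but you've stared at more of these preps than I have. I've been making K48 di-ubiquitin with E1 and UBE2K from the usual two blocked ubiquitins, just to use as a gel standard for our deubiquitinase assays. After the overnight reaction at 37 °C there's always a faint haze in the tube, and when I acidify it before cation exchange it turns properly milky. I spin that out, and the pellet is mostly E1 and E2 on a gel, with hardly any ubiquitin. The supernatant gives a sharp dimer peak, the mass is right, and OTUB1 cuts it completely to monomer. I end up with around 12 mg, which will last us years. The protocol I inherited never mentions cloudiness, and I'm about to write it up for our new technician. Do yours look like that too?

I don't have preps of my own to compare, but yours sounds entirely normal. A little enzyme commonly aggregates overnight at 37 °C, giving the haze. Acid then precipitates most of the E1 and E2 while ubiquitin and its short chains stay soluble, so the milkiness is a useful purification step. Your pellet shows that you are losing hardly any product, and the sharp peak, correct mass and complete cleavage by the K48-specific OTUB1 are all the evidence a gel standard needs.

I would keep the method as it is and add these notes for your technician:

1. Expect a faint haze after the overnight incubation and a milky suspension on acidification. The precipitate is mostly E1 and UBE2K, so carry on.
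2. Acidify with mixing to the pH used in the current prep, typically about 4 to 4.5. Write down the acid, its concentration and the volume that worked.
3. Spin out the precipitate and keep the supernatant. About 15,000 to 20,000 × g for 10 to 15 minutes at 4 °C is usually ample, and a low-binding 0.22 µm filter will protect the column from any remaining fines.
4. Save small samples of the reaction, pellet and supernatant, and keep the pellet until the gel confirms that the dimer is in the supernatant.
5. Accept the batch when it gives a sharp dimer peak, the expected mass and complete conversion to monomer by OTUB1. Record about 12 mg as the reference yield at this scale, and name both blocked ubiquitins so that the expected mass can be calculated.
6. Store small aliquots at −80 °C, with a working tube at −20 °C. For gels, warm the standard gently in sample buffer, since boiling can give ubiquitin chains extra bands or smears.

As nobody may need to make this again for years, attach your chromatogram and gel, along with a photograph of the milky tube if you have one.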